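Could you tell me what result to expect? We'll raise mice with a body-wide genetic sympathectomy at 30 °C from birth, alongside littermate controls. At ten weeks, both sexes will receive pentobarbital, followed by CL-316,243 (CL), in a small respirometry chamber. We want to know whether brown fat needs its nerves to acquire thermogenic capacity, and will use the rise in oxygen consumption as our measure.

You are asking about one organ by removing something that serves many. When several functions depend on the same equipment, they fail together, and the one under study tends to get all the blame. Protein chemists meet this when they trim a binding motif and binding seems to vanish in cells. Affinity has fallen only moderately, but the trim also hinders the phosphorylation that binding requires.

Your readout has a prerequisite too. CL stimulates fat cells directly, but the heart and lungs must supply the extra oxygen, and they have also lost sympathetic input. They probably cannot overcome the depression caused by pentobarbital. So expect a markedly blunted response even if the fat is normal, which would wrongly suggest that it needs nerves to mature. Most of that gap should close without anesthesia, though males may keep some, and the evidence is limited to one model.

Make awake calorimetry your primary measurement. Acclimate the mice singly at 33 °C for about 90 minutes, inject saline to measure the effect of handling, and let expenditure settle. Then give 1 mg/kg CL subcutaneously, record for three hours, and compare genotypes within each sex. Check any deficit by respirometry on collagenase-digested brown fat. If respiration, depot mass and UCP1 are normal, look outside the fat.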